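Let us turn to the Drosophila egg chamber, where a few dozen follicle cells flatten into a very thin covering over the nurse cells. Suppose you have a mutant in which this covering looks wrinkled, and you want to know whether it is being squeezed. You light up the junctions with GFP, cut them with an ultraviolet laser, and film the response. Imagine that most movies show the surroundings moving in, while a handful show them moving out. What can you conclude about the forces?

It is tempting to say that a handful of junctions are tensed. But ask what else the laser could reach. Where flat cells overlap, a nucleus can lie right beneath a junction, and your GFP will not reveal it. In the amnioserosa, striking a nucleus is associated with outward movement in a tissue that otherwise moves inward. That is a correlation in one tissue, with no established mechanism, so for now your handful is unexplained.

First, and most importantly, give the nuclei a second colour. Make pilot cuts to learn how far damage spreads. Then, just before every shot, image down through the nuclei and pick a spot at least that far from all of them, whichever cell they belong to. Image them again afterwards, score hits without knowing which way things moved, and report those cuts separately.

Next, measure displacement by particle image velocimetry. Start with 3 µm projections from one second before and five seconds after the cut, a 3 µm interrogation window and a 6 µm search window. Drop the smallest tenth of the vectors. For vector v at position p, with the cut at c, compute cos θ = v·(c−p)/(|v||c−p|). A positive value means inward. Give speeds and the inward fraction for each egg chamber. Over that same interval, uncut tissue should barely move, and a tissue known to be tensed should recoil outward.

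Now aim over some nuclei on purpose, and make a table of direction against hits. Only if outward movement continues with nuclei intact should you entertain local tension.

Finally, be careful with inward movement too. Microtubules can vanish from ablated cells within a minute, so neighbours may be pushing into cells that have lost their support. Nor does a measurement at five seconds exclude leakage or wound contraction. To strengthen the case for compression, compare straight, curved and tricellular junctions, and look for bulging in live cross sections.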